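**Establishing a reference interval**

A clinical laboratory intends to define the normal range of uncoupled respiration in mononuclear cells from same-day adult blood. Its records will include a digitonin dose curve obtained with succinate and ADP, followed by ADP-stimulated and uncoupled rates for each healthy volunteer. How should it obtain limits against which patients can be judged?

Each rate is recorded after detergent exposure, so the interval inherits any dosing error. The dose curve climbs and then drops. Limited evidence indicates that dosing at its top is excessive, pulling uncoupled capacity (E) beneath ADP-stimulated capacity (P), which would set the limits too low.

First divide healthy cells between that dose and a lower one, measuring P and E in complete runs. Should E remain well beneath P at all doses, examine oligomycin and the uncoupler FCCP as possible causes. Collect reference values at the dose where the capacities agree best and neither is depressed.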